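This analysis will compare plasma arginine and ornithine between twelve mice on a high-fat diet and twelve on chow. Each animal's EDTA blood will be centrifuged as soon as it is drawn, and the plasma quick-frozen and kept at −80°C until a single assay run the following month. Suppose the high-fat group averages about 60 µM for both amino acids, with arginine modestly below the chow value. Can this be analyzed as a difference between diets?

Plasma readings reflect both the mouse and whatever happens to its blood before separation. Some mouse samples left as whole blood on ice for about two hours show very low arginine and high ornithine, probably because of the wait. Here every tube is spun at once and its plasma frozen, so no such wait occurs. Modestly low arginine, with ornithine about equal to it, also occurs in promptly processed plasma from mice fed high-fat diets. We will therefore compare the groups as usual and report the differences with confidence intervals.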